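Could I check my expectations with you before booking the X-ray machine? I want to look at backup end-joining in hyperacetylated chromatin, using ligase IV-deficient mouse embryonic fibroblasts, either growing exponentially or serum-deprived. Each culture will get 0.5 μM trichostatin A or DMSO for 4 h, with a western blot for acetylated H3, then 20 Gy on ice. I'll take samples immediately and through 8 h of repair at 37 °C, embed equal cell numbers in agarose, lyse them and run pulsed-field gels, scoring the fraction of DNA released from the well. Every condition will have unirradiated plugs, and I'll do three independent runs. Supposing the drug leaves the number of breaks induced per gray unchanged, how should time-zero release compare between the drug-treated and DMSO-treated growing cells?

The fraction of DNA released depends on fragment size and on whether those fragments can migrate. Thorough detergent and protease lysis removes histones, so acetylation itself should not affect mobility. With equal breaks per gray and repair suppressed on ice, any difference would have to come from a change in the cell population.

One possibility is a cell cycle shift. Replication forks and bubbles trap DNA in the well, so S-phase cells release less at a given dose, and trichostatin A can reduce entry into S phase. However, 4 h is a small part of a fibroblast cycle, and arrest generally takes longer to develop. As a rough illustration, if S-phase DNA is released half as efficiently, a fall in its share from 40% to 35% raises total release by only about 3% in relative terms. A 20% increase would require most of the S-phase population to disappear, which is unlikely this early.

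Apoptosis could also add mobile fragments independently of irradiation. Substantial fragmentation after only 4 h at 0.5 μM is unlikely in these fibroblasts, and the matched unirradiated plugs would reveal it and allow background subtraction. Both effects have more time to develop during repair if the drug remains present, but that does not affect the initial sample.

Time-zero release should therefore be essentially the same in drug-treated and DMSO-treated growing cells after background subtraction, even with a strong increase in acetylated H3. The planned comparison is sound.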